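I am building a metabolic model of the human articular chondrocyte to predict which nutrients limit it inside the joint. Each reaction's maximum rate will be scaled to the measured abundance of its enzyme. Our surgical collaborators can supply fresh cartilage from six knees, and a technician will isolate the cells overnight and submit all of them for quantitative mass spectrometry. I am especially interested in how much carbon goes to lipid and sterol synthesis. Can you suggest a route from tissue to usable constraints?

Your constraints depend first on stopping the cells from adapting during isolation. Overnight release of living chondrocytes can raise cholesterol synthesis enzymes severalfold, so the model would inherit sterol capacity acquired in the tube. Speed and translation blockers are unreliable remedies because unstable proteins go on being degraded.

Have the technician immerse about 1.5 g of newly dissected fragments in 0.1% paraformaldehyde at 4°C for 2 hours, ahead of all enzymes. After washing in PBS, release the cells at 37°C using 0.1% pronase for 1 hour and then 0.1% type I collagenase overnight with shaking. Strain and wash them, lyse in 5% SDS, and prepare peptides on S-Traps. Data-independent acquisition should still cover some 7,000 proteins.

With the first few knees, also process a portion that is fixed only after release. It should show higher HMOX1 and sterol enzymes. Set your bounds using only the portions fixed beforehand, and test how sensitive the predictions are to them, since agreement with undigested tissue remains untested. Leave surface transporter bounds loose, because proteases may trim those proteins.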